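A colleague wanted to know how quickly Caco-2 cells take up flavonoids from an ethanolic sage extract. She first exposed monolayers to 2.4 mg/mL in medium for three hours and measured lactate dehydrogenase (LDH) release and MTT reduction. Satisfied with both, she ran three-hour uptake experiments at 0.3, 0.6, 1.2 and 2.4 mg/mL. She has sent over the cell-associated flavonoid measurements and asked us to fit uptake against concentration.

Uptake readings reflect both what stays dissolved and whether membranes stay intact. Hydrophobic constituents can precipitate when concentrated extract meets medium, so a top dose may look harmless while doses four to eight times lower cause leakage. MTT can remain high meanwhile. Her three lower doses are therefore unverified, and the fit should wait.

She should run seven twofold doses from 2.4 down to about 0.038 mg/mL together for three hours, keeping ethanol constant and including vehicle and full-lysis controls. Percentage LDH release is 100 × (treated − vehicle) / (lysis − vehicle). Reading upward, she should accept only doses below the first to exceed 10%, even if release falls again later.

She should also read cell-free mixtures at 370 nm before and after a brief, slow spin. A percentage loss that grows with dose indicates precipitation, meaning nominal concentration misstates exposure, though it would not prove why leakage fell. Adding extract to lysate checks for assay suppression.

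We can then fit the accepted doses, if enough remain, after confirming low LDH in medium from uptake wells.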